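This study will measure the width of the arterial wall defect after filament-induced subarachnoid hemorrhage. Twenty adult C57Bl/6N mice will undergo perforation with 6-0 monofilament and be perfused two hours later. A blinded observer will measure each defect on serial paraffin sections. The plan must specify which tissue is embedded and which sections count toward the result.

Each specimen will begin flush with the carotid canal, cut under direct vision, and include the whole intracranial internal carotid and the origins of both terminal branches. In this strain, filaments usually seem to exit near the sharp bend just inside the skull, so bifurcation blocks would probably miss most defects. We will section from the proximal end and measure only breaches flanked by intact vessel. Because evidence is limited and the site varies among animals, and probably among strains and filament sizes, we will first trace retained filaments in freshly euthanized pilots.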